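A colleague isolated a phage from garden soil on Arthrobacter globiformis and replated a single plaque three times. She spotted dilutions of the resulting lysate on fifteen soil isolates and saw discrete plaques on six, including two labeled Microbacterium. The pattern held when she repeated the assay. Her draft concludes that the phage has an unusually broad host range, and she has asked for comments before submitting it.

The plates support a narrower sentence: "The plaque-purified lysate formed plaques on six isolates; its purity was not independently confirmed." Three replatings can leave two unrelated phages together, each contributing its own hosts. Repeating the assay from that lysate would simply reproduce the combined pattern.

To make the stronger claim, she should first have this lysate sequenced and assembled de novo, accounting for each well-covered contig and any mixed bases. Electron micrographs should be checked for distinct classes of capsid size and whole tail length. If two genomes accompany two clearly separated tail classes, the longer tape measure gene probably belongs to the longer tail, provided the gene and tail ratios roughly agree.

She should then type plaques from all six hosts by genome-specific PCR, with uninfected lawns as controls, and confirm the Microbacterium identifications. A mixture would call for separation on different hosts, verification and a fresh panel. One genome, one particle class and the same PCR identity on every host would justify crediting all six to her phage.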